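# Check a self-set pain threshold under test conditions

When an experiment needs a stimulus that hurts about half the time and participants set its strength themselves, the calibrated level may not hold at test. In pain conditioning with lower-back electrical pulses and vibration cues in healthy young adults, a train self-set just below threshold is mostly rated painful on test trials, with either cue.

A modest safety margin is not enough. On a scale from −50 to +50, with pain threshold at 0, suppose participants adjust a five-pulse train (0.5 ms pulses, 5 ms apart) to −5. Even with only three pulses at that current, and recalibration between blocks, expect roughly three quarters of test trials to be called painful. Ratings average only about five points above threshold, but that is enough to skew a yes-or-no outcome.

The cause is unsettled, as calibration and testing differ in control, predictability, task, cues and surrounding trials. One possible explanation is that stimuli hurt less when people control and anticipate them. Alternatively, the test context may raise ratings whoever sets the current, through sensitization, learning that spreads to both cues, or shifting use of the scale.

Whatever the cause, pilot the final stimulus under real test conditions, delivered by computer among the painful and non-painful conditioning trials. Count the proportion called painful, aiming for about 50% averaged across cues. Recheck after each recalibration, as self-set currents roughly double over a session.

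If the proportion is too high, first try two pulses or a target of −10. Neither is a proven cure, so pilot again. With the −5 target, one pulse is clearly non-painful but seven are only mildly painful on average, so if you lower it, confirm that the painful conditioning stimulus still hurts.

Give both cues the same test stimulus and measure conditioning as the within-person difference between them, because a departure from 50% can also reflect calibration or drift. This comparison still detects conditioning at this degree of overshoot, although a ceiling could shrink the effect.

With laser stimuli and staircase calibration, fewer threshold trials are called painful. The calibration method is a possible reason, but the stimulus also differs; running both methods side by side would settle it. Don't assume that the overshoot carries over to experiments without conditioning trials, other body sites or kinds of pain, or patients.

Let the test trials decide. If the self-set stimulus gives about 50% painful reports throughout a realistic pilot, keep it. If it gives far more, weaken it and pilot again before collecting data.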